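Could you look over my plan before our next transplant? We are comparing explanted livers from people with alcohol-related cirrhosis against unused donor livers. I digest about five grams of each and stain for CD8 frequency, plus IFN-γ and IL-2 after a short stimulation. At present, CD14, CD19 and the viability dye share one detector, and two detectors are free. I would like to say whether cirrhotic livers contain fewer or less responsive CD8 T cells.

Run as written, your panel could underestimate both abundance and responsiveness, and unequal losses could create or conceal a cirrhosis effect. The shared detector discards liver CD8 T cells that have CD14 on their surface, seemingly transferred from myeloid cells. These are unusually strong IFN-γ and IL-2 producers, and their share can run from a few percent to nearly half.

Move CD14 to whichever free detector has less spillover spread, and block Fc receptors. Select lymphocytes, tight singlets and live CD45-positive, CD19-negative cells, followed by CD3 and CD8. Then divide that population by CD14 using a fluorescence-minus-one control. Check that the positive events have ordinary T-cell size, CD45 and T-cell receptor staining, because monocyte doublets can imitate them.

Compare your groups on total CD8 cells and show both subsets alongside. For each liver, the response your old gate would miss equals the CD14-positive fraction multiplied by the difference in cytokine positivity between the subsets.

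Not every lab finds many of these cells. Establish the fraction in your own freshly stained samples, noting age, digestion method and any freezing.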